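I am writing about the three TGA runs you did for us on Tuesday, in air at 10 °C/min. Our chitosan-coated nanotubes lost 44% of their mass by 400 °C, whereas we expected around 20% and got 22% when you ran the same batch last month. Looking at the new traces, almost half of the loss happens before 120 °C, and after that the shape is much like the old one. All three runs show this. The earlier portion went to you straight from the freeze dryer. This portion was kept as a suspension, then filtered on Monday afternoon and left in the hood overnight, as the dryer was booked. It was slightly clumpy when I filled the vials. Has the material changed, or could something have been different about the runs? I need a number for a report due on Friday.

The early loss is almost certainly water left in the filter cake, as overnight air drying removes far less than freeze drying. Nothing you describe suggests faulty runs.

Water may not explain everything, though. If about 20 of the 44 percentage points are water, the dry-basis loss is 24/80, or 30%, still above 22%. The excess could be tightly held water or dissolved chitosan retained during filtration. Recalculate both months' traces relative to their mass at 150 °C.

For Friday, dry some overnight under vacuum at 60 °C and have it rerun with a 30 minute hold at 110 °C, ideally alongside leftover freeze-dried material. Failing that, report 22% as the freeze-dried portion's mass loss by 400 °C, noting that the stored portion gave roughly 30%, pending confirmation.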